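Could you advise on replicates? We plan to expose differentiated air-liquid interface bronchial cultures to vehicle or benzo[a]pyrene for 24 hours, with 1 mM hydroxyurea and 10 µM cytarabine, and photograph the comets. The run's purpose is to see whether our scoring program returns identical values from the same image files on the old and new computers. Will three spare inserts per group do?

Your vehicle group receives active drugs, which made me pause. A baseline that already shows the effect can conceal a treatment's contribution, much as bare steel, by reducing recoverable virus itself, can make an antiviral coating seem worthless. Those inhibitor concentrations do raise control damage in differentiated bronchial cultures, and someone measuring the benzo[a]pyrene response should titrate down around 0.25 mM and 2.5 µM.

That error, though, needs a conclusion drawn from treated minus control. Yours comes from comparing each image with itself. Any extra damage is in the file that both computers read, so it cannot make them disagree.

Three inserts per group should supply plenty of comets. Keep the recipe, use the same program settings on both machines, and compare the outputs comet by comet.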